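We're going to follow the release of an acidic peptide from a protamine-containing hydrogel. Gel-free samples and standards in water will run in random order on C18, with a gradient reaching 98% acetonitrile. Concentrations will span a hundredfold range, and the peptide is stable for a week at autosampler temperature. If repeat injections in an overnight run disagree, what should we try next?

Most people would blame degradation, but a week's stability covers one night. I'd look at strong and weak solutions taking turns over one surface, since solids can gather molecules by many slight attractions and release them later. Even control beads carrying mutated DNA capture some of the protein they were designed not to bind.

Your flow path may likewise borrow from concentrated vials and repay dilute ones, exaggerating early release.

Acidic peptide can carry over like this when protamine is scarce, even at 98% acetonitrile, though yours needs testing. Inject your top standard with and without protamine, and look for peptide in a protamine-only blank after each. If protamine cleans up the blank, add 75 µg/mL to all standards and gel-free samples, using 10 µL of 1.5 mg/mL per 190 µL. Make sure that nothing precipitates or coelutes, then repeat the series.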